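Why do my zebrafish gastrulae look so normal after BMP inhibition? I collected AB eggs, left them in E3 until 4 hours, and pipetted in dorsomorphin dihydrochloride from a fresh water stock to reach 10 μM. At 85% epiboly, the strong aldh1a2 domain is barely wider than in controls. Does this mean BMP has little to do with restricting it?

Near-normal patterns can arise when embryos are dosed inside their chorions, which reportedly blunts this salt's effect at 10 μM. Repeat with the chorions off before judging BMP's role or increasing the dose. At about 3 hours, treat both groups with 0.5 mg/mL pronase until the first chorions collapse, wash three times in E3, and keep them submerged on agarose. Dose at sphere to dome and expect moderate dorsalization. Restricted drug access is the likely but untested explanation, and the evidence is slim, so include intact siblings with and without drug.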